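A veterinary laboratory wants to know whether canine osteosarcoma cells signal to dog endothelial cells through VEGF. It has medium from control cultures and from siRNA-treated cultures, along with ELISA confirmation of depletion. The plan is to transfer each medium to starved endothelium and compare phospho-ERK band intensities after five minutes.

Model band intensity as x/(x + 1), where x is VEGF concentration divided by its half-maximal concentration. Knockdown leaving fraction f gives fx/(fx + 1). When fx is large, both approach one, hiding the depletion. Redundant factors can conceal it further. Diluting D-fold replaces x with x/D, allowing the responses to separate. Since x is unknown, serially dilute control medium until its signal sits just beneath the plateau, well above background. Compare both media at that fixed dilution, and report any difference as VEGF's contribution at that dose.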